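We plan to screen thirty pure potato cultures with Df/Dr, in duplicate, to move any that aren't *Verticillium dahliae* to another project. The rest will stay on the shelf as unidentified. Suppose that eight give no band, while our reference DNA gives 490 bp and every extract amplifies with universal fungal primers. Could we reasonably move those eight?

Sorting by one marker does raise the question of what else carries it, since shared markers put outsiders in the positive pile. With Df/Dr, the similar fungus *Gibellulopsis nigrescens* can land there, along with *V. isaacii* and *V. longisporum* A1/D1. That's why naming a positive takes an ITS sequence.

Some of your twenty-two could well be such fungi, but you aren't naming them. Cross-reaction adds bands, and cannot remove one from a true *V. dahliae* in another tube.

Read the negatives in the ordinary way. Your controls would show that both the assay and the extracts work, so record the eight as Df/Dr-negative and move them as planned.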